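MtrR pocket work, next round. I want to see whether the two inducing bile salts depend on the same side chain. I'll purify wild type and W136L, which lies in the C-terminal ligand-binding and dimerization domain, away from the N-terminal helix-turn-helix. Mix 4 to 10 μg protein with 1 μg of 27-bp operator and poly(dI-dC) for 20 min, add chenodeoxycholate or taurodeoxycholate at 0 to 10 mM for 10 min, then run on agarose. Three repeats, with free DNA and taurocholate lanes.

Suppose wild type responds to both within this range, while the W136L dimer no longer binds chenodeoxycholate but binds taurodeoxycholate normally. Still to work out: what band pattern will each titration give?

A release assay requires the mutant to bind DNA first. W136L could disturb folding or dimerization, but it lies away from the helix-turn-helix, and a dimer that binds taurodeoxycholate normally is unlikely to be grossly misfolded. The lane without bile salt checks this directly. The amounts are also reasonable: 1 μg of operator is roughly 60 pmol, against roughly 80 to 200 pmol of dimer. A clear shift is expected, perhaps with some free DNA at the lower protein input.

Bile salts are also detergents, and both inducers form micelles at a few millimolar. They could therefore disrupt the complex without occupying the pocket, and taurocholate is an imperfect control because it is milder and forms micelles less readily. To erase the distinction, however, chenodeoxycholate would have to disable the protein at the same concentrations that induce wild type. Bile salts generally leave soluble folded proteins intact, so any such effect is more likely to be smearing or partial loss at the highest doses. The accompanying 10 mM sodium is minor, and chenodeoxycholate should stay soluble in a mildly alkaline buffer without appreciable divalent metal. Poly(dI-dC) may add stained background, but equally across lanes.

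Finally, the mutant might bind taurodeoxycholate yet fail to transmit the change to its DNA-binding domains. That would require a second defect for which nothing here gives evidence.

The likeliest pattern is that wild type loses its shifted band and gains free operator as either bile salt increases. W136L should shift the operator normally, remain shifted through the chenodeoxycholate titration, and release DNA with taurodeoxycholate much as wild type does. Taurocholate lanes should remain shifted, and DNA-only lanes should show the fast band. This would indicate that the two inducers differ in their dependence on W136.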